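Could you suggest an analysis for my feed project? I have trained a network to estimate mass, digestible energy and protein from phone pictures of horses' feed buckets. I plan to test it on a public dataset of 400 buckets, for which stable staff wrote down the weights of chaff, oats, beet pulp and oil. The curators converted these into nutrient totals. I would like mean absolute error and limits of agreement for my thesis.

Check those totals before opening your predictions, or you may mostly measure the stable's bookkeeping. By arithmetic, one 10 kg slip among 400 buckets turns a 100 g residual standard deviation into about 510 g, widening your limits fivefold.

For every split, list each target's quartiles, standard deviation and extremes. Compare ingredient weights with normal helpings and confirm that they add up. An ordinary bucket total can conceal an absurd oil entry.

Look at the pictures of suspect buckets. Amend a weight only with independent evidence, then recalculate mass and all nutrients. Retain feeds that really were large, drop unfixable records from the amended set, and record each decision.

Now score identical predictions against the published and amended labels. Taking d as prediction minus reference, calculate mean(|d|) and the limits mean(d) ± 1.96 × SD(d). Put both sets in your thesis, with counts of amendments and exclusions. One is comparable with earlier work, and the other better describes your network. Never discard a bucket merely because the network missed it.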